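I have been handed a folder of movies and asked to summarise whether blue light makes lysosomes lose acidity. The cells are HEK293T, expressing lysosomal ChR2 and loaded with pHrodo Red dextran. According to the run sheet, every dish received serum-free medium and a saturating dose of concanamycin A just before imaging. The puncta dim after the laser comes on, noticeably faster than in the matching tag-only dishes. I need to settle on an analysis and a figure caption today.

I should read the extra dimming as alkalinisation and analyse it normally. ChR2 can acidify lysosomes when V-ATPase is active, which is why drug-free alkalinisation calls for NpHR3.0 and 594 nm light. Here, though, concanamycin A has blocked V-ATPase, so extra pumping cannot outweigh the proton leak. I will subtract background, divide each trace by its prestimulation value, and compare with the tag-only dishes to account for drug-induced drift and bleaching. My caption will say that ChR2 activation raises lysosomal pH under V-ATPase inhibition, without quoting uncalibrated pH units.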